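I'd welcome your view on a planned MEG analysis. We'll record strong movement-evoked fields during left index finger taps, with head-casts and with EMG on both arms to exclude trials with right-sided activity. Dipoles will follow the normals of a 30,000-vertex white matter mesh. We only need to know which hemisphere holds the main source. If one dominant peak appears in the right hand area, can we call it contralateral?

Mirror movements would be the first objection, but your EMG screening covers them.

I did pause over the use of one boundary as a proxy for current direction, since a proxy's error passes into whatever is fitted with it. Finer white-surface normals wouldn't help, probably because they shift by about 10° and MEG resolves about 15°. White-to-pial link vectors shift orientations by about 25° and tend to fit better, so your model may well fall short of the best fit.

To mislead you, though, that choice would have to carry the peak across the midline. Peaks move by roughly 5–14 mm between orientation methods, while the hand area lies some 3–4 cm from the midline, and twice that from its counterpart.

So yes, you can. Keep the decimated normals, run the inversion as planned, and report such a peak as a predominantly contralateral response.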